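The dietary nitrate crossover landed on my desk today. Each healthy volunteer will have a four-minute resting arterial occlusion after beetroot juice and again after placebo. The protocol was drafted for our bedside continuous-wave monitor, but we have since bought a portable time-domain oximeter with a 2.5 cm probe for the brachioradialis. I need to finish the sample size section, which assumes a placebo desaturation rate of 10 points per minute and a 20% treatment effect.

Before calculating anything, I need to ask which machine that 10 belongs to. It came with the bedside monitor, and the reported slope depends heavily on sampled volume and processing. I cannot call it conservative on the grounds that time-domain light can probe deeper. Nor can I rescue it with a metabolic calculation, which does not describe what a bulk optical fit reports.

For lean forearms on a device like our new one, about 4 points per minute is a better starting value. A 20% effect then becomes 0.8 points per minute instead of 2. The expected minimum is 70 − 4 × 4 = 54%, if the initial rate lasts.

I cannot carry over the old standard deviation either. I will run repeat pilot visits on the portable unit, marking the same muscle, measuring the overlying fat and confirming loss of the finger pulse. First-minute fits will give me the mean slope and the spread of within-person differences. Those will set the sample size, because the value of 4 is thinly supported and may not suit every time-domain design.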